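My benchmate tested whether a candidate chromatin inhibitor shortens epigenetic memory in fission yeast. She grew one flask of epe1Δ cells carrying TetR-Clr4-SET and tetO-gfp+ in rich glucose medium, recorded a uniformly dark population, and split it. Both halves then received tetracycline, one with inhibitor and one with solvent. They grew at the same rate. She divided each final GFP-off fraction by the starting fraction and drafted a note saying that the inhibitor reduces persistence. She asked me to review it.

An off fraction measured after release depends on both how well cells were silenced initially and how well they kept that state. Trouble arises when the condition being tested has already changed the first of these. Deleting git3 or growing cells beforehand in low glucose can do so at this reporter, and dividing by the starting fraction cannot then make the chromatin comparable.

Her two samples came from one silenced flask, and the inhibitor arrived only at release. They therefore had the same starting state. Their equal growth rates also mean that equal hours represent equal doublings.

Her analysis is the right one. She should keep a single off gate, such as the 99th percentile of GFP-negative cells, and report retention as final off fraction divided by initial off fraction for each half. Repeating the split from independent cultures will show how reproducible the difference is. No preliminary sorting is needed to equalize the samples. Lower retention with inhibitor supports her statement that it reduces persistence in this strain, although it does not identify the compound's target.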